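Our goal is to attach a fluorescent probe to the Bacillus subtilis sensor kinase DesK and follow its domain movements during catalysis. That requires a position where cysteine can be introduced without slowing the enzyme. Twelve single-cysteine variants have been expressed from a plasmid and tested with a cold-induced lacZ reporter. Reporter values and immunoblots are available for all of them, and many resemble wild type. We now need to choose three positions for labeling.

Reporter values will provide only a shortlist. Residual activity can give full induction, so choosing on lacZ and blots could leave us studying the movements of a badly slowed enzyme.

We will purify shortlisted variants, wild type and a phosphoacceptor histidine-to-alanine control, then measure [γ-32P]ATP autophosphorylation at least three times within the linear range. Relative activity will be the variant's slope of background-subtracted label per protein against time, divided by the wild-type slope. We will select the three closest to wild type whose confidence intervals clear a cutoff set outside wild-type variation, provisionally 0.5.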